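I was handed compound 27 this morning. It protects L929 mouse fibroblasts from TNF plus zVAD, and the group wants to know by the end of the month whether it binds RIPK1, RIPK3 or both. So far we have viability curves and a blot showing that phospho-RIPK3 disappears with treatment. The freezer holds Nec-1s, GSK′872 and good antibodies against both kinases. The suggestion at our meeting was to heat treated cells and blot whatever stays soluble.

GSK′872 binds and inhibits purified RIPK3, yet leaves the melting curve of endogenous RIPK3 on top of vehicle, even at 20 µM. A cellular thermal shift assay (CETSA) would therefore leave me without a RIPK3 positive control, and a dual inhibitor could pass as RIPK1-selective. Our phospho-RIPK3 blot cannot help, since blocking RIPK1 upstream also erases that band.

I'll order recombinant mouse kinase domains today. I'll melt 6–12 µg in 25 µl with SYPRO Orange, from 25 to 80 °C at 1 °C per minute, titrating compound 27 threefold down from 30 µM beside 30 µM GSK′872. Then I'll confirm by ADP detection, using 10 nM RIPK3 and 10 µM ATP for four hours, with 1 µM GSK′872 defining full inhibition. If the reference works in both assays and 27 in neither, 27 probably spares the RIPK3 kinase domain.

CETSA still suits RIPK1, with Nec-1s across 44–52 °C. The evidence on RIPK3 covers few cell types, so I can also blot it across 49–57 °C, pursuing only a reproducible shift.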